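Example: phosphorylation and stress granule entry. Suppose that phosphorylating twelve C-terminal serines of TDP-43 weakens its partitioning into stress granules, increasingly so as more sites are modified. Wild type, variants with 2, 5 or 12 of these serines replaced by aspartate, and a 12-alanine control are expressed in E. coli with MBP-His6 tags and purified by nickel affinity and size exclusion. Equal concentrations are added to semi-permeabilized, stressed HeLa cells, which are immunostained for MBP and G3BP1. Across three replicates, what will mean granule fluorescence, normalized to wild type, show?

I'll follow the protein from the bacterium to the granule. TDP-43 can be clipped or can aggregate during expression, but MBP helps keep it soluble, and size exclusion leaves aggregates and most fragments behind. Bound RNA could inflate an absorbance-based concentration, though a gel and an A260/A280 reading would show that. Since the tag stays on, I expect similar amounts of soluble protein from each variant to reach the cells.

Once it crosses the permeabilized membrane, it can enter granules, stick elsewhere, reach the nucleus or wash away. Could the nucleus drain the supply unevenly? Permeabilization removes much of the soluble import machinery, the fusion is too large to diffuse readily through pores, and every variant has the same localization signal. The bath is also a large reservoir, so I doubt this could reorder the variants.

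Could wild type and 12A instead clump in solution and become unavailable? A large fraction would have to drop out to cancel their stronger recruitment, which seems unlikely for a dilute, freshly cleared MBP fusion during a short incubation. Residual kinases might modify wild type, but they are depleted along with the cytosol and ATP. The aspartates keep their charge throughout. Each carries less than a phosphate, so they may understate the effect while preserving its direction.

Washing then preferentially removes weakly bound protein, which should sharpen the differences. Finally, the antibody recognizes the same MBP on every variant and ignores endogenous TDP-43, while G3BP1 defines the granules independently.

I therefore expect a graded fall in mean granule fluorescence: wild type at 1 by definition, 2D modestly lower, 5D lower again and 12D lowest. The 12D signal need not reach zero, because its RNA-binding domains remain intact. The 12A control should stay near wild type or somewhat above it, indicating that added negative charge, rather than loss of serine, weakens recruitment.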